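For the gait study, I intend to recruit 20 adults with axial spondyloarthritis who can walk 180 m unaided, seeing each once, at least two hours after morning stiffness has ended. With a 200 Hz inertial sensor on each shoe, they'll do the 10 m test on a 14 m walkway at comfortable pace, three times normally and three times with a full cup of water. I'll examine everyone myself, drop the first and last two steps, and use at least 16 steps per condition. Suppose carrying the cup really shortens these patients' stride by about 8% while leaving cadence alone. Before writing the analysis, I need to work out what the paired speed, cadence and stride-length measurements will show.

Walking speed equals stride length multiplied by cadence, divided by two when cadence is in steps per minute. A stride that is 92% of normal at unchanged cadence therefore gives 92% of normal speed. The question is whether the procedure would distort that relationship or conceal the change.

Repetition could do so if the cup trials always come last. Practice might lengthen the stride, while pain or fatigue might shorten it. However, six passes total only 84 m, at a comfortable pace, in people able to walk 180 m and seen well after morning stiffness has ended. Drift is likely to be roughly one or two percent, whereas it would need to approach 8% to erase or mimic the effect. Alternating or counterbalancing the conditions is sensible, but order is unlikely to change the conclusion.

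Measurement error is the other consideration. Shoe sensors estimate stride length by integrating acceleration between moments when the foot is still, and errors of a few centimetres per stride are plausible. The expected change is roughly 10 cm, and stable sensor bias largely cancels within each person. Carrying a cup leaves the foot's stationary phase intact, while 200 Hz is ample for timing. Three passes should provide roughly 30 or more usable steps per condition after trimming, comfortably above the minimum and sufficient for these means.

The paired measurements should show stride length and speed each about 8% lower with the cup, and a cadence difference near zero. As an illustration, a 1.30 m stride at 110 steps per minute would become about 1.20 m at the same cadence, with speed falling from 1.19 to 1.10 m/s. The analysis can use each patient's condition means and report paired differences with confidence intervals, treating the slower speed as a consequence of the shorter stride.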